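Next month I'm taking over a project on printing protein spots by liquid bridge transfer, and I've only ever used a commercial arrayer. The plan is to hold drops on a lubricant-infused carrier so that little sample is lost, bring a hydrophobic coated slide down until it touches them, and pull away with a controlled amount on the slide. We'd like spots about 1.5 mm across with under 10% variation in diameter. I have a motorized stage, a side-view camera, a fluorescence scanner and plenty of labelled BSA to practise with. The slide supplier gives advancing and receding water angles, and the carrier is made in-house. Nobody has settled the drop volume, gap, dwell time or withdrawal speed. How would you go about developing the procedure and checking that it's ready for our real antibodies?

I'd aim to transfer the whole drop, so that dispensed volume sets spot size. That works best when the slide's receding angle is well below the carrier's, so measure both with your protein buffer first. Remeasure the slide after contact with a drop on the carrier, since oil can cross over and may form a pinning ridge, making the supplier's angles a poor guide to spot size.

- Start with 1 µL, which gives roughly 1.5 mm at 90°, a 0.6 mm gap, a 5 s dwell and withdrawal at 0.05 mm/s, at about 70% humidity.
- Tune volume and gap first, then dwell, since adsorbing protein pins the edge. If transfer is poor, lengthen the dwell or use a less hydrophobic slide.
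- Drain excess lubricant, because oil carryover can block binding.
- Print 30 spots on each of three days, checking diameter variation, carrier residue and fluorescence after washing.

BSA won't predict antibody behaviour, so finish with an inexpensive IgG at working concentration and compare its antigen binding with pipetted spots.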